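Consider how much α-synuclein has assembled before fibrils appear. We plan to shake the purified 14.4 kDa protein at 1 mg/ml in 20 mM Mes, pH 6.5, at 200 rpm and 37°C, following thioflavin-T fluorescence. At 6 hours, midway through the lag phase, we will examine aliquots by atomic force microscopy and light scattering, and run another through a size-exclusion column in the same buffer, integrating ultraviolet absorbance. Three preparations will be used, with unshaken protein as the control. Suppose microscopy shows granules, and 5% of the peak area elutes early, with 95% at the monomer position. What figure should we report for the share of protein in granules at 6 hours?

The early peak measures material that is still assembled when it leaves the column. Equating it with the granule content of the shaken sample requires the granules to survive the journey. The protein starts at about 70 µM, but a typical run dilutes it roughly tenfold and continually separates assemblies from free monomer over tens of minutes. Using the same buffer preserves pH and ionic strength, but not the monomer concentration that sustains reversible association.

For this to matter, granules need only have a lifetime comparable to the run. As a rough illustration, a ten-minute half-life and a twenty-minute passage would turn a true 20% into an early peak of 5%, with the released protein running near the monomer or ahead of it as a shoulder. Some α-synuclein oligomers are stable enough to purify, but non-covalent lag-phase assemblies can be much more labile, so substantial loss is plausible. Neither companion method settles the matter as planned: microscopy favours whatever adsorbs to the surface, and a small mass of large particles can dominate scattering. Repeat preparations would reproduce the same loss.

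Scattering could also inflate the early ultraviolet peak, although this should be minor for small granules at 280 nm and can be checked near 320 nm.

No figure for the total share in granules is therefore justified yet. The result should be reported as "5% of recovered protein eluted as assemblies that survive size-exclusion chromatography", which is probably a lower bound on the share at 6 hours. Reinjecting the early fraction, varying the run time and checking total recovery would reveal losses, although a stable reinjected peak would not exclude a second, labile population. The total needs a measurement on undiluted sample, such as sedimentation velocity or loss of monomer NMR signal against the unshaken control.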